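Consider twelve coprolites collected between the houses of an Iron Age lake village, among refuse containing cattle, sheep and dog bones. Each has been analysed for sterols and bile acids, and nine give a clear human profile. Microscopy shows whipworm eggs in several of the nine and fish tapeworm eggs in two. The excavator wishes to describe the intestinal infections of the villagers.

The producer of each specimen must first be checked with host DNA. Dogs lived here, and a coprolite with convincingly human lipids can be dominated by dog DNA. The cause and frequency of this mismatch are unknown, but ignoring it risks giving the villagers their dogs' worms. Test all nine, however ordinary they look.

Extract DNA from about 0.25 g of each interior and shotgun sequence roughly 2–4 million reads. Deduplicate reads of at least 24 bases and assign them by lowest common ancestor against a broad database including dog, human and livestock. Report dog reads (D), human reads (H) and D/(D+H). There is no validated cutoff, so compare with blanks, surrounding sediment and securely attributed coprolites. Look for short fragments and terminal C-to-T damage, and consider eaten dog meat or later contamination.

Attribute a specimen when lipids and authenticated DNA agree. Where dog DNA dominates, report the conflict and exclude the specimen from human tallies as possibly canine. Where DNA fails, write "human-like lipid profile, producer unconfirmed." The eggs still show that these parasites occurred locally.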